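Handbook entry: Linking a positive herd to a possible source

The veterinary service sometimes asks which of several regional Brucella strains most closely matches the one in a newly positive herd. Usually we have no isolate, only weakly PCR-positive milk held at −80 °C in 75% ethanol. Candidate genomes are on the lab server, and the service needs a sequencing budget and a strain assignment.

1. Pellet the milk, remove the ethanol, resuspend in PBS, and perform HostZERO depletion before bead beating. Enrichment remains possible after ethanol storage, whereas total extraction leaves few informative reads.
2. Confirm the gain against undepleted portions, spiked and unspiked milk, and kit blanks, because evidence is limited and reagents contribute DNA.
3. Divide 4,000 by the target reads per million to budget depth in millions, because strain matching takes roughly 4,000 reads.
4. Report the candidate with the fewest SNPs per covered base as the closest match, since it may only be a relative.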